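Can more replicates rescue a two-group comparison? Consider blood treated with GsMTx-4 to learn how much force-sensitive channels contribute to clotting. The peptide also inhibits an ATP receptor that helps clots grow, so the estimate can stay inflated however many donors are tested. When one agent alters two contributors, repetition cannot separate them.

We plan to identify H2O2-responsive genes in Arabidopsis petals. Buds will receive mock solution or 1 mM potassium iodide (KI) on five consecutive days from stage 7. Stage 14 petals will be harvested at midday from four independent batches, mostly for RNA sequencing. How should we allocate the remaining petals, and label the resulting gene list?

KI, like the peptide, has an advertised target with a close associate, here superoxide. Genes responding to that associate would recur in every batch and be mislabelled as peroxide-responsive. The platelet receptor can be blocked in both groups, but no such correction is validated for petals, so material must be reserved for measurement.

Repeated KI can drive the superoxide signal up as peroxide falls. The effect is unexplained and reports disagree, so check every batch. From each group, reserve flowers and split their petals between 30-minute stains in 40 µM dihydroethidium and 10 µM CM-H2DCFDA. Keep spare KI petals for setting the dihydroethidium gain, since they are likely to be brightest. Report both treated-to-mock ratios, and label the genes "KI-responsive".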